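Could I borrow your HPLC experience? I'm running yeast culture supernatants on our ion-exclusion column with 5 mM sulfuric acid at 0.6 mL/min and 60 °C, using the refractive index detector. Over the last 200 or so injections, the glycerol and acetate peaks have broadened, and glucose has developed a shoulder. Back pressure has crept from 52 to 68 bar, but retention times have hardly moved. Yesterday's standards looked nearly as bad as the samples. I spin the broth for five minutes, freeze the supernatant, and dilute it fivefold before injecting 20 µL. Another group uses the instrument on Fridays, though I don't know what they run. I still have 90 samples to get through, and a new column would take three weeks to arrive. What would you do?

I would replace the guard cartridge first, if you have one. Rising pressure and distorted standards with stable retention suggest a fouled guard or inlet frit, or less likely an inlet void. Order the spare column today, then work through these steps:

1. Inject a fresh standard without the guard. Sharp peaks mean a new cartridge is all you need. Also remake the fittings and check pressure without the column to exclude an instrument blockage.
2. If peaks remain poor, reverse the column, provided the manual allows it. Flush to waste overnight with fresh eluent at 0.1 to 0.2 mL/min and 60 °C, with the detector disconnected.
3. If that fails, follow the manufacturer's procedure for organic fouling. Respect the solvent limits, since the resin can swell.
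4. If pressure recovers but the shoulder stays, suspect a void, which washing won't repair. Borrow a column, use enzymatic kits for urgent samples, or keep everything frozen until the replacement arrives.

Resume once standards match your earlier peak widths and resolution, and include a check standard every ten injections. Spin samples again after thawing and pass them through 0.2 µm filters, because leftover cells and precipitated protein are the likely source.

Ask the other group what they run, too. Remove your column before Fridays and flush their solvents out with water, then eluent, before reconnecting it.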